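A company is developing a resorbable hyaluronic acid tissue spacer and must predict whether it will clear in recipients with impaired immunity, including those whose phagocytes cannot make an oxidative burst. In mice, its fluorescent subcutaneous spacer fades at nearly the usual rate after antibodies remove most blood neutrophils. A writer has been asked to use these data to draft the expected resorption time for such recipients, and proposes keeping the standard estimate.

**1. Do these data justify the standard estimate?**

No. Depletion leaves some functional neutrophils, and their continual recruitment may supply enough oxidant for normal resorption. An oxidase defect disables the burst in every phagocyte, so a spacer that normally clears in weeks could persist for months. The data establish neither that neutrophils are dispensable nor that other cells compensate.

**2. What should be tested before making the prediction?**

Most importantly, compare baseline-normalized fluorescence in gp91phox-deficient mice and controls matched for sex and background, recording half-life and any plateau. Then irradiate normal mice, transplant stem cells, and count spacer neutrophils during the plateau and as resorption begins. Include hydrolytically degrading oxidized alginate, which should clear equally in irradiated and healthy hosts.

**3. What can be written if the mutants retain the spacer and resorption after transplantation resumes with neutrophil return?**

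The writer can say that the results support a key role for functional neutrophils, and that resorption may be greatly delayed without an oxidative burst. Macrophages remain possible contributors. Mouse evidence from one site cannot supply a human resorption time, which needs clinical follow-up.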